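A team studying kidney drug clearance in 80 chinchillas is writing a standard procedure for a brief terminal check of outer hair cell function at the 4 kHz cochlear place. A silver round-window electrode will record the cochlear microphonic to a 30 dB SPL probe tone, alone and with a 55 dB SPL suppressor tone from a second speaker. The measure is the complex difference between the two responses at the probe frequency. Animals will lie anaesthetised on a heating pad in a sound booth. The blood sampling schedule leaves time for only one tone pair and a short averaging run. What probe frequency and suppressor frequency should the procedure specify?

The obvious choice is a 4 kHz probe with a suppressor close beside it, but the electrode does not simply report the probe's own place. It sums hair cell currents as vectors, weighted towards the base. Subtraction isolates those probe-driven currents that the suppressor changes, and a 55 dB suppressor saturates transduction mainly near its own peak. The suppressor therefore selects the place and belongs at 4 kHz.

The probe supplies the current being measured, but it also imposes a phase pattern. Near its travelling-wave peak, phase rotates rapidly with distance, so neighbouring cells partly cancel at the electrode. A probe near 4 kHz thus risks a small, irregular residual even in healthy ears, which a short average at one frequency cannot distinguish from damage. A probe about an octave lower passes the 4 kHz place with a long wavelength. It drives those cells less strongly but nearly in phase, so their contributions add.

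A lower probe also evokes phase-locked neural activity. At 30 dB SPL this arises mostly near the probe's own place, which a suppressor an octave higher should barely affect, so it largely subtracts out. Staying near 2 kHz limits it further, and avoiding an exact octave keeps the difference tone off the probe frequency. With 1.9 kHz, that product falls at 2.1 kHz and is easily resolved.

Separate speakers minimise loudspeaker intermodulation, and linear electrical pickup cancels in the subtraction. The heating pad limits cochlear cooling, while anaesthesia and the silver electrode are common to both recordings. None of these changes the choice.

Specify a 1.9 kHz probe at 30 dB SPL and a 4.0 kHz suppressor at 55 dB SPL. I am confident that the suppressor belongs at the target frequency, and reasonably sure that this spacing will give a more dependable residual than closely spaced tones.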